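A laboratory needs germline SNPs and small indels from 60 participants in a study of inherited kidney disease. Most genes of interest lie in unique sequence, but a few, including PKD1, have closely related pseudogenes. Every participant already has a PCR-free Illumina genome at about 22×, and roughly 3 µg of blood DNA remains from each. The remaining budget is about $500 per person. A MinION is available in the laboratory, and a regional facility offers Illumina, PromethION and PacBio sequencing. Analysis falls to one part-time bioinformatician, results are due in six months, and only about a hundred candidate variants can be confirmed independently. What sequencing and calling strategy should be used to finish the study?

I would top up the Illumina genomes to about 35×, call them jointly, and use the MinION only for PKD1 and the other duplicated genes. Extra depth recovers heterozygous variants missed at 22×, especially indels, and keeps the analysis manageable for one part-time person.

Ask for another 15× of PCR-free 2 × 150 reads, reusing the libraries if they survive. Allow roughly $200 to $300 each, subject to a quote. Align to GRCh38 without alternate contigs using BWA-MEM2, call with DeepVariant, and merge with GLnexus. Check that old and new reads match with Somalier, and benchmark on public HG002 data at similar depth.

Short reads map ambiguously across PKD1 exons 1 to 33, so amplify these with published locus-specific long-range PCR primers, allowing about 500 ng of DNA and $50 to $100 per person. Barcode the products, sequence on R10.4.1 to at least 200× per amplicon, and use super-accuracy basecalling with the matching Clair3 model. Pilot on HG002 and a few participants, and check the genomes for variants under the primers, which can cause allele dropout.

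If there are too many duplicated genes for PCR, use capture with PacBio HiFi. If the top-up quote is high, keep the 22× data and prioritise the targeted work. Save whole-genome HiFi with Paraphase for a few unsolved participants, since useful depth for everyone would probably exceed your budget. I would skip shallow Nanopore genomes, as calling noisy reads together with adequate Illumina data can add errors, especially in indels. That may not hold for every chemistry or caller, so if you try it, first test against Illumina alone on a truth sample.

Reserve 1 µg of each DNA and about $4,000 for confirmation. Spend those hundred assays on likely causal variants, particularly borderline indels and PKD1 calls, using Sanger sequencing from a fresh long-range product for the latter. Aim to finish sequencing by month three and calling by month four, leaving two months to confirm and report.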